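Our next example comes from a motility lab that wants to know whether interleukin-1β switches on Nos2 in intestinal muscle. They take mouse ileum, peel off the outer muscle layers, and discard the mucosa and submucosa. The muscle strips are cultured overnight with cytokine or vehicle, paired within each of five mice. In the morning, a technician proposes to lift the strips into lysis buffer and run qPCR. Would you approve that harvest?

You should. Now, overnight ileum ought to make you pause, because when we culture the full wall, villi break off into the medium. Those fragments can carry every bit of the response we could detect, leaving a piece of tissue that appears to have done nothing. In that experiment we spin down the villi and give them their own RNA tube. We also match pieces for Peyer's patches, since villi from pieces with a patch may respond more vigorously.

But look at what went into these wells. Villi belong to the mucosa, and the mucosa was thrown away before culture began. There are no villi to shed, and the muscle we are asking about is right there in the forceps.

So let the technician go ahead. Rinse each strip, homogenize it, and extract the RNA. Subtract the reference Cq from the Nos2 Cq, take treated minus vehicle within each mouse, and raise two to the negative of that difference. You have five biological replicates, and you can read the answer as the response of the muscle layer.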